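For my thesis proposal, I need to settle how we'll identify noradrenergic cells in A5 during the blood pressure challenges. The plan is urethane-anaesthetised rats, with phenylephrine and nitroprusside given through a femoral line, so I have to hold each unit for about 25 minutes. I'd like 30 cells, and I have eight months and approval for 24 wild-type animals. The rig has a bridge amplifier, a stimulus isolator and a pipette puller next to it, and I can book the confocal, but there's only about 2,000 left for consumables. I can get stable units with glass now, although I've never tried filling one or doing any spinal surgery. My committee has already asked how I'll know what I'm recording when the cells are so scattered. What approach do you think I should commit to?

Commit to juxtacellular Neurobiotin labelling with tyrosine hydroxylase (TH) staining. It identifies the actual cell you recorded, suits your rig and should fit your budget. However, 30 confirmed cells is optimistic, so I'd propose 30 recorded, with 12 to 18 confirmed.

1. Allow two months and four to six rats for learning, ideally with a visit to a lab that labels routinely.
2. Use 1.5 to 2% Neurobiotin in 0.5 M NaCl, in pipettes of about 15 to 25 megohms.
3. Run both pressure challenges first, because labelling can alter firing or kill the cell.
4. Move closer and apply positive pulses, 200 ms on and 200 ms off, increasing from 1 nA until firing follows them, usually below 10 nA. Ease off immediately and maintain entrainment for two to five minutes.
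5. Attempt one cell per side to keep matches unambiguous, whatever its pressure response.
6. Perfuse 30 to 60 minutes later, stain with fluorescent streptavidin and anti-TH, and check overlap on the confocal.

If recovery is still poor after six rats, add clonidine suppression of each animal's last unit and a dye mark, calling those cells putative. Antidromic activation from the thoracic cord is better if spinal projection is central to your question, but it adds surgery and doesn't establish the transmitter.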